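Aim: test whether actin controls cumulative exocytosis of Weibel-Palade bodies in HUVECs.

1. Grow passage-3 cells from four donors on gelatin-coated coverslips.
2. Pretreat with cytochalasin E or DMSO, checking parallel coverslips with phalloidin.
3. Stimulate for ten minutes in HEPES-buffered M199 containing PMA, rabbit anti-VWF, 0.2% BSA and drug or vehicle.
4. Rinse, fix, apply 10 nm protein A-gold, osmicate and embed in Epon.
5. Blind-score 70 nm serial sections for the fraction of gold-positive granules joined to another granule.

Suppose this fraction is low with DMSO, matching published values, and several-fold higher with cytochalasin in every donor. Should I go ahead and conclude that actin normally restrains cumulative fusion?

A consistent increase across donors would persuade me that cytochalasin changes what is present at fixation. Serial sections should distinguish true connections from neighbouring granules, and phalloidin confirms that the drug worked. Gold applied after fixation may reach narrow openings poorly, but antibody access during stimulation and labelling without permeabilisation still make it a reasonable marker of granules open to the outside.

But does that marker leave the process undisturbed? Anti-VWF is present while the granules open, and a bivalent antibody meeting a large multimer can crosslink it at the pore. With PMA, a contractile actin coat helps expel VWF, so control cells may overcome that resistance. Cytochalasin removes this help. Granules that would have emptied slowly with the drug alone could now be plugged, and a membrane that cannot be cleared may go on accepting other granules.

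Having antibody in both arms cancels its effect only if that effect is the same in both, and here there is good reason to doubt it. Your normal DMSO value shows only that cells with working actin tolerate the antibody. Four donors would reproduce an interaction as faithfully as a true actin effect.

I would withhold the conclusion and repeat the comparison with and without anti-VWF in the stimulation medium, labelling external VWF after fixation in unpermeabilised cells. Judge cytochalasin from the antibody-free pair. An increase confined to the antibody pair would point to obstructed cargo release rather than normal restraint by actin.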